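A tobacco relative's leaf, given a fluorescent reporter gene, glows brightest after three to five days. Given genes for making the bioplastic PHB in its cytosol, it may contain no detectable polymer at that point, probably because polymer builds up slowly. A second gene delivery and a harvest on day thirteen give measurable product.

Brain slices from mice that overproduce prion protein degenerate within about six weeks of scrapie infection. Slices from ordinary mice take around five months. Examined on the shorter schedule, they seem unharmed, and a protective drug has nothing to prevent.

In both cases, a date taken from a fast system turns "not yet" into "never".

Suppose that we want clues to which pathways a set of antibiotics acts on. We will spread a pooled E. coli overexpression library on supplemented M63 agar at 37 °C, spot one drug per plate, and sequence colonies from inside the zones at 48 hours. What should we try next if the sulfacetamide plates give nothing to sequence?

Our common deadline also comes from the fast members of a set. The other antibiotics correspond to the reporter and the overproducing slices, while partly inhibited clones under sulfacetamide correspond to the polymer and the ordinary slices. Stopping early could lose every clue for that drug. Unlike the leaves, the plates need no second treatment.

Sulfonamide-resistant colonies can take about a week to appear on this medium, though 48 hours is enough for other classes. Before changing the library or dose, proceed as follows.

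1. Photograph the empty zones at 48 hours and mark them inconclusive.
2. Return the plates to 37 °C until day seven, with parent-only plates of the same age to show background.
3. Sequence up to 48 colonies per plate, accepting genes found in at least two.
4. Record any zone that remains empty as "no resistance detected in seven days".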